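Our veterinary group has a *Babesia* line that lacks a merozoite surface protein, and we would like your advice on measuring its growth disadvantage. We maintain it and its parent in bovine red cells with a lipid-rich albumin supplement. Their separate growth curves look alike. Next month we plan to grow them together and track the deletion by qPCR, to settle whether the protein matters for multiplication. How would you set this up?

Add a parallel competition in bovine serum, keeping the base medium and red cells identical. In malaria parasites, an albumin-based supplement can conceal most of the cost of losing an invasion protein. Whether *Babesia* behaves likewise is uncertain, and your single medium could not tell you.

Let each line settle into each medium for at least two replication cycles before mixing them equally in replicate wells. Sample frequently, plot ln(mutant/parent) against time, and take the negative slope as the cost. Report both costs and test whether the supplement changes the slope.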